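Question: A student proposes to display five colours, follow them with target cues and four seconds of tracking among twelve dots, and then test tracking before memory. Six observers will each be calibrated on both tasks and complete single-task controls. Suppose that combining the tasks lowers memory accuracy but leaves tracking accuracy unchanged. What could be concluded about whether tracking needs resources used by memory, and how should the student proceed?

Model answer: The tasks differ in their time course as well as their content, since one brackets the other. Under such conditions, a one-sided loss is ambiguous. Two processes can draw on a common supply, yet only one will decline if the participant serves the other first.

Here the colours must be retained across the whole tracking episode. Memory tends to bear the cost in this design, probably because tracking is given precedence, although the evidence is limited and doesn't isolate the cause. The student can conclude that the added task impairs memory in this procedure. Concluding that tracking is independent would be unjustified.

Nesting can conceal the tracking cost even though both tasks are calibrated and no response precedes the tracking report. The student should therefore start the tasks simultaneously, with colours and target rings shown for about 1.2 seconds, and end them with simultaneous probes. Only after these appear should a random cue specify the one answer required. Control blocks should use the same displays, with one set ignored. With roughly 250 responses per task and load from each observer, a drop in both accuracies would establish mutual interference, though not the stage at which it arises.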